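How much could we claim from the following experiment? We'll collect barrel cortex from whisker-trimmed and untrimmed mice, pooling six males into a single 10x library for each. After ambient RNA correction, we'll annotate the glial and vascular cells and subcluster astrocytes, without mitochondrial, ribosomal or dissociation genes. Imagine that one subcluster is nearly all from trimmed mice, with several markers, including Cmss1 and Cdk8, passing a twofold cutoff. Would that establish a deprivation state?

Most reviewers would ask first about free-floating RNA, which your correction already addresses.

The harder issue is that the comparison between treatments is also a comparison between two individual preparations. An error made once in preparing a sample is repeated in every observation drawn from it, so it can look both large and consistent. Your thousands of trimmed astrocytes all share one library. If it overcounts a few genes, those genes can help form a cluster and then reappear as its markers, and you would report a response to deprivation where there may be none.

The two markers you name make me cautious. Although they are normal protein-coding genes, Cmss1 and Cdk8 can be high in all cell types of one mouse 10x library, and neither ambient correction nor a twofold threshold reliably removes them. They may be collecting misassigned ribosomal RNA reads, though that is unproven. As it stands, you could claim only that the libraries differ.

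To go further, make the same comparison within microglia, oligodendrocytes and vascular cells. Gather the genes that pass your cutoff in the same direction in every type, and set aside as suspects those that form no coherent program. Bar them from the variable features, as well as Cmss1, Cdk8, Gm42418 and Malat1, and distrust them in your marker tables. Then redo the scaling, PCA and clustering. If the cluster dissolves, drop the claim. If it holds with a sensible set of markers, call it a candidate deprivation state and test it in independently prepared libraries.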